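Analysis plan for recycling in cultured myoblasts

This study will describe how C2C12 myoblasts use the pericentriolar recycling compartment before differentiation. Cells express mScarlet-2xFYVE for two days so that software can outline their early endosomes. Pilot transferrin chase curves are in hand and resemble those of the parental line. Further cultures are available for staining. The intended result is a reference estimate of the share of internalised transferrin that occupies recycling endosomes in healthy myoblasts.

The reference estimate will come from probe-free cells, with early endosomes identified by endogenous EEA1 after fixation. Expressed 2xFYVE sequesters the PI3P needed to supply the central Rab11a compartment and can abolish it, as Vps34 inhibition does. The pilot curves cannot exclude this, because transferrin still leaves at its usual speed, apparently from early endosomes. Reporter cells will be assessed as follows.

1. We will compare them with untransfected neighbours, cells expressing mScarlet alone and cells expressing the non-binding double C215S probe. Every control should show a cluster.
2. We will load transferrin for 45 minutes and stain matched coverslips for Rab11a with γ-tubulin, or for Rab5. Release will be measured in parallel.
3. We will image the full cell depth by confocal microscopy, so that subnuclear clusters are not scored as missing.
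4. We will define a juxtanuclear zone as a 90-degree sector directed at the centrosome and reaching half a nuclear diameter. The region under the nucleus is the subnuclear zone, and the remainder is peripheral. Each zone's fraction equals its background-corrected Rab11a divided by the cell total. Roughly half is normally juxtanuclear, although our controls will set the benchmark.
5. We will calculate three-dimensional Manders coefficients as the fraction of transferrin signal in Rab11a-positive voxels, and likewise for Rab5. These and the zone fractions will be plotted against reporter intensity. Low brightness alone will not qualify a cell as normal. An expression range must match the controls.
6. We will test PI3P dependence by giving untransfected cells 3 µM VPS34-IN1 for one hour and confirming that EEA1 leaves endosomes. The cluster should scatter and then reform within about 30 minutes of washout. Wortmannin and LY294002 are unreliable substitutes.

Evidence for the probe effect is largely qualitative and comes from fibroblasts, so these comparisons will determine whether it extends to myoblasts. Dispersal confined to cells with the binding probe will be reported as a reporter artefact.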